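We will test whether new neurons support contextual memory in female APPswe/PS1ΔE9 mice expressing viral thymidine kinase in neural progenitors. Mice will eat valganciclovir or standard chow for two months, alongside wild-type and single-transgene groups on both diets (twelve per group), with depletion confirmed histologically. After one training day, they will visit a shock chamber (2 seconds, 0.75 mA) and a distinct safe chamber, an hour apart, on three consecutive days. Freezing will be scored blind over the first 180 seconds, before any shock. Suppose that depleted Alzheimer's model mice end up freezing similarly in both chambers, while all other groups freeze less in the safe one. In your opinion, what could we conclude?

The informative measure is the difference in each mouse's freezing between the two chambers. Scoring before the shock captures what the animal expects from the context. The wild-type and single-transgene groups on both diets show that the drug, thymidine kinase, the Alzheimer's transgenes and depletion alone are each insufficient to abolish that difference.

Could the depleted Alzheimer's model mice simply be more anxious? A general rise in anxiety should increase freezing in both chambers, while a mouse that knew which one delivered shocks would still freeze more there. To erase the difference, anxiety would have to push freezing close to its ceiling even in the safe chamber. That is unlikely with one brief shock per visit and repeated safe exposures, and mice ordinarily freeze very little before conditioning, even when anxious. Your scores will show directly how much room remains. Learned fear that spreads equally to the safe chamber is itself the discrimination failure this task measures.

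Provided the chamber difference is significantly smaller in this group than in the controls, you could conclude that depleting neural progenitors impairs contextual discrimination in female APPswe/PS1ΔE9 mice. This supports a role for new neurons in keeping contextual memories distinct in the Alzheimer's model, whereas mice without that pathology can manage this task despite depletion.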